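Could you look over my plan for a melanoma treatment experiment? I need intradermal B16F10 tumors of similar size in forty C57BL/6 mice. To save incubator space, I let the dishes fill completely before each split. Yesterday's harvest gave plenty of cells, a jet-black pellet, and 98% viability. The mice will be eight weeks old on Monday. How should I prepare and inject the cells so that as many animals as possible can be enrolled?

Discard that culture and thaw a new vial, even though it means moving the injection date. You want cells that pellet gray to white. Black seems natural for a melanoma, but B16F10 cells darken and turn dendritic when crowded, and then give smaller tumors or none. They have probably shifted toward a differentiated, slower-growing state. Your 98% shows only that they are alive.

Grow the replacement in DMEM with 10% serum, make the first split at 50–60% confluence, and use it after three to five passages. Keep every passage below 80%, which is about 6 × 10^6 cells in a 10 cm dish. A dish seeded with 1.5 × 10^6 can get there within a day, so measure the growth rate and find room for more dishes.

Look at the pellet whenever you spin, and start over if it is black. Darkening medium and branching cells are also warnings. The color guidance comes from one laboratory, so if your medium or subline differs, compare against a sparse culture of your stock and check color against tumor size.

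On injection day, require at least 95% viability, hold the cells on ice, and use them within an hour. The mice should still be seven to nine weeks old. Leave out any whose shaved skin is gray or black, because growing hair thickens the skin and encourages leakage. Give 2 × 10^5 viable cells intradermally, then tug the skin. A bleb that does not move with it is too deep.

Decide now to exclude tumors under 2 mm on day 4, before assigning treatments, since they seldom pass 5 mm by day 12. Most should be 2–4 mm, with over 90% of mice above 2 mm. If you fall short, review pellet color, density, counts, viability, and depth. Size your groups for a day 12 spread of roughly 5–15 mm.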